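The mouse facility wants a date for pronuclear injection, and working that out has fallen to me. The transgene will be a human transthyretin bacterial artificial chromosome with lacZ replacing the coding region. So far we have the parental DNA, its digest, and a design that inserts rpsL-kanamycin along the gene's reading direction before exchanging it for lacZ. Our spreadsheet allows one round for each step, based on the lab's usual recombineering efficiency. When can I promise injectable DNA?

Any date depends on getting an intermediate that survives in E. coli, and this design may never supply one. At human transthyretin, the cassette is stably recoverable when it opposes the gene, and can fail completely when it follows it. Having its own promoter and being removed later do not protect it. Our usual efficiency could therefore predict plenty of clones when none is usable.

I will redesign first. My forward primer will be the 50 sense bases before the start codon, followed by the reverse complement of the cassette's last 24 bases, at its kanamycin end. My reverse primer will be the reverse complement of the 50 bases after the stop codon, followed by the cassette's first 24.

The mechanism is unknown and I have no reliable success rate, so I will allow time for PCR screening of both junctions. I will offer a provisional date once a retransformed, regrown clone keeps its digest and streptomycin sensitivity. I will confirm it after lacZ is installed in the gene's direction, retransformed, digested and sequenced.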